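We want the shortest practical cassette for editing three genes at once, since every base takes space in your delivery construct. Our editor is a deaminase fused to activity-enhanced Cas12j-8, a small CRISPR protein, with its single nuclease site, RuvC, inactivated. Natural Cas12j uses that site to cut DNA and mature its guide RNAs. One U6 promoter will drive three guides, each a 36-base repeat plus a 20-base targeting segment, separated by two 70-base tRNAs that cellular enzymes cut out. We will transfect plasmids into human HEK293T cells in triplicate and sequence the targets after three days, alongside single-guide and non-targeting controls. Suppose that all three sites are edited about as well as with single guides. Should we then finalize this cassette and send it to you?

Three guides of 56 bases come to 168, and the two tRNAs add 140, making 308. The tRNAs are thus 45% of the array, or a quarter of the cassette once we include a U6 promoter of about 250 bases. When every base counts, that is a large share to leave unquestioned.

Transcript length itself is little concern, since U6 can make a few hundred bases, and good editing at the third site would show that enough polymerase reaches the end. Competition for the editor could cut each guide's share to about a third, but matching the single guides would show that this is tolerable under these conditions. Nor should counting noise mislead us, as a few thousand reads measure 30% editing to about one percentage point.

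So the supposed result would show that the cassette works, but would it show that we need the tRNAs? The argument for them is that inactivating RuvC removes guide maturation. Yet losing that cleavage need not prevent the protein from gripping a repeat and pairing the adjacent segment with DNA. An uncut array is only three guides long, and even if each transcript served just one editor, the cost would be roughly threefold in guide supply, which strong U6 expression might absorb over three days. Cellular nucleases may also cut exposed RNA while bound protein protects individual guides. A plain array could therefore edit well without any self-processing. We cannot be sure that it will, but none of the planned controls would tell us, and there is a real risk of carrying 140 unnecessary bases.

We should hold off finalizing on that result alone. Let's add the 168-base array without tRNAs to the same triplicate transfection, keeping the promoter, guide order and editor identical. If it edits all three sites about as well, that is the version to send. If it falls short, the tRNAs have earned their space and the 308-base version becomes the final one.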